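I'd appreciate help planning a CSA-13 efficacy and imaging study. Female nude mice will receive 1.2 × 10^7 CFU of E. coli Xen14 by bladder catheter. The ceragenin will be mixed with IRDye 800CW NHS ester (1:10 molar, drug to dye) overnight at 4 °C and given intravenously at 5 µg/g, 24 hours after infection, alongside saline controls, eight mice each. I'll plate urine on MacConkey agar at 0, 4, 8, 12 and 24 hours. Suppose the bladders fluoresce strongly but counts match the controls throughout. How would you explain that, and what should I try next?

Consider what happens to a CSA-13 molecule overnight. It starts with three primary amines and a secondary amine, whose positive charges draw it to lipid A and let it disrupt bacterial membranes. It then meets ten equivalents of a reagent that acylates those amines. Each reaction removes a positive charge and attaches a sulfonated dye larger than the drug itself, carrying about three negative charges. Even one attachment roughly cancels its net charge, and two make it anionic. Ester hydrolysis will compete, but with this excess, little unmodified drug is likely to remain if coupling works well. If your 5 µg/g includes the dye's mass, the drug dose is smaller still.

You describe no purification, so the product enters the blood alongside hydrolysed free dye, which makes up at least 60% of the dye even if all four amines react. Free 800CW is rapidly cleared by the kidneys and collects in the bladder, whether or not it is infected. That alone could produce a strong image.

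Native CSA-13 might also reach urine at too low a concentration to work, since it binds proteins and membranes along the way. That remains plausible, but this experiment could not reveal it, because the bacteria may never encounter active drug.

I would read your result as labelling having inactivated the drug, with excreted dye lighting up the bladder. It would establish neither targeting nor failure of CSA-13 itself. Before using more mice, check the mixture by LC-MS and compare MICs and killing of Xen14 in broth and urine for native drug, mock-treated drug, purified conjugate and hydrolysed dye. Then test efficacy with unlabelled CSA-13 against saline, adding terminal bladder and kidney counts. Measure urinary drug by LC-MS. If you still want imaging, use a purified tracer labelled through a separate linker, confirm that it retains activity, and include dye-only and uninfected controls.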